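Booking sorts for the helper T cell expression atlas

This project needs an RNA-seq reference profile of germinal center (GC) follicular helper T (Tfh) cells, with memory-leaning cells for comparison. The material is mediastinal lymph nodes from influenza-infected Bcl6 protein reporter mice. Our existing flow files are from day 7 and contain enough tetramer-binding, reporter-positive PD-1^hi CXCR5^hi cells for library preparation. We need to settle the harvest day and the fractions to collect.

Day 7 falls before GCs are established in this model, where they peak around day 14. Cells in the high gate this early carry only intermediate Bcl6, so sequencing them would give the atlas an earlier stage under the GC-Tfh name. Plan on about day 14, subject to this pilot.

1. Count GC B cells and image GL7+ IgD-negative areas on days 7, 10, 14 and 21. T cell surface markers cannot establish that GCs exist.
2. Divide tetramer+ CD44^hi CD4+ cells into CXCR5-negative, intermediate and high PD-1/CXCR5 gates. Keep the boundaries constant, because moving them would change the Bcl6 readings.
3. Record reporter mean fluorescence intensity (MFI) in each gate and in naive CD4+ cells. Early and mature cells are both positive, so brightness is what distinguishes them. Expect a large rise within the high gate, since dendritic cell priming gives intermediate Bcl6 and the highest level requires B cells.
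4. Calculate (high MFI − naive MFI) / (intermediate MFI − naive MFI) to give each sample an internal reference. Expect about 1 before GCs and well above 1 at their peak. Log raw MFIs too, as the denominator can change.
5. Approve a GC-Tfh sort only when GCs are present and high-gate Bcl6 clearly exceeds the intermediate level. This decision matters most, because it determines what the reference represents. Confirm that the population's frequency follows GC B cells over time.
6. After early expansion subsides, split the intermediate gate. Collect Tigit-negative IL-7Rα+ cells as memory-leaning, keeping them apart from Tigit+ IL-7Rα-negative cells, which lean toward GC-Tfh. Verify that Bcl6 increases from Tigit-negative to Tigit+ to GC-Tfh. This split fails around day 7, when nearly all responders express Tigit.

Results from other labs are mixed, so review the pilot before ordering libraries. These population profiles will not show whether individual early cells become GC-Tfh.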